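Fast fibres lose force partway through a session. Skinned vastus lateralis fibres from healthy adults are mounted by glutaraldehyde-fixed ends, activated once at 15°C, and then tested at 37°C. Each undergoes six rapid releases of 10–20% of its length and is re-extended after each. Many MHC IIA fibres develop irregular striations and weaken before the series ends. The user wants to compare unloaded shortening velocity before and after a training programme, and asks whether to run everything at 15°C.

The releases of 10–20% of fibre length are the deciding detail. These are slack tests, which move the fibre hundreds of times farther than isometric sinusoidal analysis does.

Cooling can be a needless precaution when fibres have fixed ends, receive a first activation at 15°C, and are oscillated by only about 0.05% of their length. Under those conditions, roughly 95% of slow and IIA fibres tolerate three minutes of activation at 37°C. That expectation does not extend to repeated large releases, even with identical mounting. Here the ordinary reading, that warm fast fibres are being damaged, is reasonable.

Go ahead at 15°C, a conventional temperature for slack tests. Start with fresh fibres and use the same temperature for samples from before and after training. Inspect the striations and check maximal tension between releases, rejecting fibres that lose more than 10%. Plot release distance against the time taken to take up the slack, and use the slope as the velocity. Base your allowance for spare fibres on your first sessions. Report the temperature with the results, since they may differ at body temperature.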